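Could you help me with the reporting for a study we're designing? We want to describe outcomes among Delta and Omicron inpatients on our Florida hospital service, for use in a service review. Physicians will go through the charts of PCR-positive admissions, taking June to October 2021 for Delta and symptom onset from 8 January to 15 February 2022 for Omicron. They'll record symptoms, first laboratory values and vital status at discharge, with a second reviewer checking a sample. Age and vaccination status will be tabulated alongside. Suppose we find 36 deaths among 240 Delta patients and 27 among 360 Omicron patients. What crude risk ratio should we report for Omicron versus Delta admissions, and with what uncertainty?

Your mortality risks would be 27/360, or 7.5%, for Omicron and 36/240, or 15.0%, for Delta. Their ratio is 0.50. The standard error of its logarithm is the square root of (1/27 − 1/360 + 1/36 − 1/240), about 0.241.

Assigning variant by date could leave some Delta infections in the later group, but Omicron overwhelmingly dominated Florida by 8 January, and using symptom onset limits carryover. Even if a generous 5% were Delta cases with 15% mortality, removing them would only move the ratio to about 0.47. That is small beside your sampling uncertainty.

The groups may also differ in age, immunity and the share admitted with incidental positive tests. Those differences could account for a substantial part of the gap, which would matter for a claim about intrinsic virulence. For your service review, they are part of the patient mix you want to describe, so the crude comparison remains appropriate.

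I would report: "In-hospital mortality among PCR-positive admissions was 7.5% in the Omicron period and 15.0% in the Delta period (crude risk ratio 0.50, 95% confidence interval 0.31 to 0.80)." You can add the absolute difference of 7.5 fewer deaths per hundred admissions, with an interval of about 2 to 13 fewer. State that variant was inferred from dates and that the estimate is unadjusted, and place your age and vaccination table beside it.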